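Dear student,

Whatever interferes with producing a signal will seem to change the thing that the signal stands for.

Biochemists time an enzyme's closing by adding a ligand that catches the closed form. In a mutant that transfers protons poorly, the chemistry after the catch can become the slowest step. The curves still fit beautifully, and the delay is wrongly charged to closing.

Cell biologists recognize senescent cells with a stain that depends on a lysosomal enzyme. After a day of bafilomycin, staining can stay almost absent for a week, probably because that enzyme remains disrupted. The cells seem to have gone when they are still there. Both experiments assume that the intervention spares the measuring step.

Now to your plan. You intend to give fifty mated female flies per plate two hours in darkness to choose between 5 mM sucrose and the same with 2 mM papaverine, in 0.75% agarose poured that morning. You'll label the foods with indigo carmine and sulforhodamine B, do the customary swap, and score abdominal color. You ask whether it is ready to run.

Your intervention also sits in contact with your measuring step, for hours. Should it weaken the signal, you would record less of something that had happened all the same. Read papaverine for the mutation or drug, and visible dye for the trap or stain. The particular fact you need is that papaverine food gradually makes indigo carmine less visible. Its mechanism is unknown, so the likeness is only one of reasoning.

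With that pairing, flies that ate both foods can pass for plain-food eaters, and those that ate only papaverine for nonfeeders. You would report too much avoidance and too little feeding.

Unlike the cell biologists, you can keep your readout, provided you drop the swap. Put sulforhodamine B at 0.5 mg/mL in every batch of papaverine food and indigo carmine at 0.25 mg/mL in the plain sucrose. Keep alternating their positions, and add plates offering red sucrose against blue sucrose to measure any liking for the dyes themselves.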